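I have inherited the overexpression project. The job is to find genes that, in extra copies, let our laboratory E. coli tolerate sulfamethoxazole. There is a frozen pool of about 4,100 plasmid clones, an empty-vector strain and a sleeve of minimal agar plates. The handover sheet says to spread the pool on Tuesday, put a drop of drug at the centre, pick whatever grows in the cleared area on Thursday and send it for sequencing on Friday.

Thursday bothers me, because this drug is a sulfonamide. Two days would do for most antibiotics, but here a protected clone may still be growing too slowly for me to see. I would be looking at a finished lawn, which has met hardly any drug, and throwing away my hits. Checking growth on plain agar would not warn me, since these clones may be perfectly brisk without drug.

So I am moving the picking to the following Tuesday. I will spread ten million cells per plate, take pictures on Thursday and write "inconclusive" against any bare zone. Empty-vector plates will stay in for the same seven days, so that I can recognise spontaneous mutants or weakening inhibition.

The week is only a working figure. I will count daily and see whether the pool's lead over the controls has stopped growing.

Then I will sequence up to 48 colonies per plate and keep genes found at least twice. Each gets retested at 1:500 among control cells, again for a week, and should account for at least three of four zone colonies.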